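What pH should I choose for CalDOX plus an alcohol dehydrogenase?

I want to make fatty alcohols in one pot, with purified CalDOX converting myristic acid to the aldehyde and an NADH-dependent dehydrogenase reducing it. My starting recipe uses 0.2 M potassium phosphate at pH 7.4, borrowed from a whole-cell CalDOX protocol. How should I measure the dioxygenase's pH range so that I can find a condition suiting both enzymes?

Start from 0.1 M Tris–HCl at pH 7. Resting E. coli cells expressing CalDOX do make aldehydes in your recipe, but purified CalDOX, like LepDOX, has much less activity in 0.1 M sodium phosphate than in acetate or Tris at the corresponding pH.

Avoid a universal mixture for the scan. Davies buffer leaves only weak activity at pH 7, hiding a plateau from pH 6 to 9 that gives you plenty of room to accommodate the dehydrogenase.

Assay CalDOX alone in 0.1 M sodium acetate (pH 4–6), Tris–HCl (7–9) and glycine–NaOH (9–10). Follow initial oxygen use at 25 °C, keeping the enzyme amount, 2 mM myristic acid and 1% (v/v) Triton X-100 constant. Measure each mixture's pH, since acetate at 6 and Tris at 7 have little buffering capacity. Plot the buffers as distinct curves, including their overlap.

Then assay your dehydrogenase in the buffers covering that plateau, and set up the pot in the buffer and pH where both enzymes perform well.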